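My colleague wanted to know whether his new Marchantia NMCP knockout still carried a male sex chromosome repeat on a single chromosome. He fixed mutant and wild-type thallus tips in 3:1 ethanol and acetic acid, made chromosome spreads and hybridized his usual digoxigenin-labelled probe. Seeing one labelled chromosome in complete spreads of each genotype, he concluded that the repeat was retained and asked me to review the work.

His conclusion stands. NMCP knockouts can mislead when nuclei are fixed in formaldehyde, because a concentration that works for wild type can abolish the mutant's FISH signal. That setting calls for trying 0.1% and checking detection in both genotypes. These tips, however, went into ethanol and acetic acid, which forms no formaldehyde crosslinks, and the mutant target is plainly visible. A formaldehyde series would add nothing to his question. He should keep his protocol, save representative images of both genotypes and record the repeat as present on one chromosome.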